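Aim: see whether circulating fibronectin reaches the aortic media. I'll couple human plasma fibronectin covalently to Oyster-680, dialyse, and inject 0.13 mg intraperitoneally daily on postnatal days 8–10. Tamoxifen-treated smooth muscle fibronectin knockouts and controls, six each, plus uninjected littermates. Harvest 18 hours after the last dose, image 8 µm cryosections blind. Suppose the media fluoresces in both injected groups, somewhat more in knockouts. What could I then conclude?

The obvious reading is that injected fibronectin passes from the peritoneum into the blood and enters the aortic media in both genotypes.

Could the glow be something else? Elastic lamellae autofluoresce, but much less in the far red, and the uninjected littermates show that background directly. Free dye would need to survive dialysis or be released in quantity, and then stay in the wall. The linkage is covalent, and small, water-soluble dye or breakdown products should largely clear over 18 hours or wash out of sections. Fibronectin, by contrast, binds cells and matrix and is retained. Neither alternative is a likely explanation for clear medial signal above the uninjected level.

The reading holds: circulating fibronectin reaches the media at this age, including when smooth muscle makes its own. The somewhat brighter knockouts suggest greater entry or retention when local production is lost. I would report that as a difference if background-subtracted intensities support it across the six animals per group, using each mouse as one replicate.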